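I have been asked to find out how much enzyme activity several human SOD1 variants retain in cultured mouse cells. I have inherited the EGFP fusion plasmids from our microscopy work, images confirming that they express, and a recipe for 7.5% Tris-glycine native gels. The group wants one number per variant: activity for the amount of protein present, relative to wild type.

My first decision is the tag, because these cells make their own SOD1. On this gel, SOD1-EGFP runs too near the mouse enzyme for accurate densitometry. I would see a tidy fluorescent band and unknowingly credit it with host activity, flattering the weakest variants most. I will therefore reclone into tdTomato, which separates well enough, and save the EGFP plasmids for microscopy and denaturing blots.

I need wild type, each variant, an inactive G85R fusion, and untransfected cells. After about 48 hours, I will lyse without denaturing, run the gel cold, scan its fluorescence, and stain it with NBT/riboflavin.

The support for this tag choice is qualitative and comes from one cell line and gel system, so I must check my controls. If either negative control clears the stain at the fusion positions, I will change the gel percentage or run length.

At a loading where both signals are linear, I will divide background-subtracted fusion clearing by matching fluorescence and normalize to wild type on that gel. I should include monomers, dimers, and oligomers consistently, recording the dimer fraction separately.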